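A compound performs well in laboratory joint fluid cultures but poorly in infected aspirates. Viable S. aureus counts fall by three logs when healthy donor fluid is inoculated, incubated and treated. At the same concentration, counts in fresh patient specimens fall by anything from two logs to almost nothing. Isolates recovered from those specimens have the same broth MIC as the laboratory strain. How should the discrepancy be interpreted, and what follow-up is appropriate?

The laboratory model probably overestimates activity because bacteria in patients are more tolerant, having spent days in fibrin-rich aggregates. Matching MICs argue against inherited resistance. I would investigate in this order.

1. Inspect whole aspirates and your cultures for visible clumps, and size smaller aggregates by microscopy. Test for aggregation and slow growth by treating split aspirates intact or after proteinase K dispersal, with enzyme-only controls. Restored killing implicates aggregates, while a need for brief regrowth implicates growth state.
2. Check whether inflamed fluid binds or inactivates the compound. Inoculate filtered aspirate supernatant with the laboratory strain and compare it with filtered donor fluid. If killing is poor, measure pH and free compound, and try higher concentrations.
3. Look for shelter inside neutrophils by lysing host cells with 0.1% saponin before treatment. Improvement suggests poor intracellular activity.
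4. Compare killing with starting burden, aggregate size and prior antibiotics, since any could explain variation between patients.

Disperse all samples before counting, include an untreated portion of each, and standardise the time from collection. If volume is short, prioritise the first two tests and freeze spare supernatant.

Then build the responsible factor into your model, for example with pregrowth in inflammatory fluid. Test both microscopic aggregates and visible clumps, since joints can contain either and killing may differ. From 10^5 CFU/ml with shaking, try about six hours and nine or more, respectively. Timing varies between labs, so check sizes before dosing. If tolerance persists at achievable concentrations, test combinations with standard antibiotics. For now, report the aspirate range as the more realistic estimate of activity.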